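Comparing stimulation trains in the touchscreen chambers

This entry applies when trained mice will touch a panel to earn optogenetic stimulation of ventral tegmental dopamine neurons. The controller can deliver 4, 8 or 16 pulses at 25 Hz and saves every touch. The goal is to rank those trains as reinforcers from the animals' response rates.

1. Stabilize responding with immediate re-arming, then add a 1 s lockout from train offset. In lever-pressing mice, these trains look alike without it, while longer ones sustain more pressing with it.
2. Counterbalance 4 and 16 pulses at 0 and 1 s within animals, because labs' results vary and touchscreens may behave differently.
3. Compare touch rates outside stimulation, as rewards earned are capped. A widening gap reveals hidden differences.
4. Also pilot ratios averaging 5–10, which separate frequencies in rats but remain unproven for duration.
5. Rank the trains on the schedule your pilot supports.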